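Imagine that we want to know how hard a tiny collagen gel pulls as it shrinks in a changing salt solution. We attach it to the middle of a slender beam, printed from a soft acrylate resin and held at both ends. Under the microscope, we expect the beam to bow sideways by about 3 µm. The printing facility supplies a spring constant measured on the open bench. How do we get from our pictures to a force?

You will want to multiply the two numbers. But that constant describes a beam in air, and ours is submerged. Some printed beams, namely slender etched ones made of IP-PDMS, measure about six times softer in liquid. Calculation is no refuge for those beams either, since models fall three to eight times below the wet stiffness. Whether our acrylate does likewise is an open question, so we check.

Mount a few beams so that an atomic force microscope pushes their midpoints along the gel's line of pull. Choose a tipless cantilever whose stiffness, k_c, is within threefold of theirs. Measure the same beams in air and then in our salt solutions, recalibrating the cantilever each time and reaching 3–4 µm of wet deflection. Divide the slope of force against travel on rigid substrate by the slope on the beam, and call that S. For cantilever tilt θ, the stiffness is k_c/[(S − 1)cos²θ].

If air and liquid agree, the dry calibration stands. If they differ, take the wet one. Then multiply stiffness by deflection if the wet curve is straight, and otherwise read the gel's force directly off that curve.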